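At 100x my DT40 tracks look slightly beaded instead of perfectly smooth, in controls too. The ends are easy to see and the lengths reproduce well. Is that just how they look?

Yes, slight beading is normal at 100x, in DT40 as in other cells. With clear ends, reproducible lengths and the same appearance in controls, you have nothing to fix.

You're seeing antibodies bound along the DNA, and they don't coat it evenly. The analogs replace only some of the thymidines, and acid denaturation exposes some stretches better than others. A 100x objective resolves that unevenness, while at 40x the same track tends to blur into a smoother line. The little dark spaces aren't evidence of breaks or single-stranded gaps.

Measure each track from its first clear signal to its last, straight through the small interruptions, using a segmented line if it curves. Decide once how large a gap you'll accept within a track and apply that rule to every sample, ideally scoring blind. If you use automated tracing, check a few fields by eye, because software can split one beaded track into several short ones.

I'd only revisit the staining if the beads became so sparse that you had to guess where a track ended or changed color. Fresh HCl and fresh antibody dilutions would be the first things to try then. For now, keep your protocol as it is, and save a good control image as a reference for future batches.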